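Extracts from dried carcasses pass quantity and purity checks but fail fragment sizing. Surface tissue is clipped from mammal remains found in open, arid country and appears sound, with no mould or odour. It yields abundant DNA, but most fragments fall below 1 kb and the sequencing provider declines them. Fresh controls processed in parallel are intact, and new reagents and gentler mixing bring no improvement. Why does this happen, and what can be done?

The DNA almost certainly broke down in the carcass, since your intact controls clear the method. Nucleases act until the tissue dries, then heat, sunlight and occasional rewetting continue the damage, especially at the surface. Drying preserves appearance, and short fragments still pass quantity and purity checks. Some of the yield may also be microbial.

Sample the freshest carcasses. From mummified ones, try deep muscle, frozen at minus 20 °C without ethanol. It can retain longer DNA than skin, probably because it is sheltered, but yields less, so take extra. This can work in dolphins, but results vary and it may not hold for your species. If the muscle rotted before drying, choose tissue that dried quickly in shade, such as a sheltered ear or lower leg skin clear of the soil, and trim away the surface. For older remains, petrous bone or tooth cementum usually gives more host DNA, though still fragmented. Comparing fragment profiles from muscle, skin and bone in a few carcasses will show whether resampling is worthwhile.

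Your existing extracts are probably usable for short reads. Find a provider that handles museum or degraded samples, and request libraries with little or no shearing and cleanups that retain short inserts. Sequence a few to one or two million reads each to check host content before committing, including any new muscle extracts, since long fragments can be microbial. Target capture helps if host content is low, and single-stranded libraries help if fragments are mostly below 100 bp.

Long reads will need fresh tissue or blood, because repair enzymes cannot rejoin the fragments. One good animal can supply a reference for mapping the rest.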